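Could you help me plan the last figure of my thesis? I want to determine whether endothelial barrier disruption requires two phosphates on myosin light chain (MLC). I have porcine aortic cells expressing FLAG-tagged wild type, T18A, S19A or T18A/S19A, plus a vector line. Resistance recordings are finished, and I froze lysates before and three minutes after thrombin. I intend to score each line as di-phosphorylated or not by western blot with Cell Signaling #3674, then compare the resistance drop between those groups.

Group your lines by counted phosphates, because that western will probably put S19A in the wrong group. Despite its pT18+pS19 label, the antibody also binds S19A carrying just pT18. Expect wild type and S19A to score positive, with T18A and the double mutant negative. Its apparent strictness in native lysates and cell staining does not carry over to mutant blots.

1. Separate your lysates on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2.
2. Soak the gels for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without EDTA, and transfer.
3. Probe replicate membranes with total-MLC, pS19 and #3674 antibodies. Identify endogenous bands from the vector line.
4. Use FLAG-tagged wild type to locate zero, one and two phosphates, reading upward. Confirm that the S19A signal sits at one.
5. Calculate each form's share of the summed total-MLC signal, and compare those shares with resistance.

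If the single mutants support disruption and the double mutant does not, that argues one phosphate suffices, provided residual endogenous MLC is comparable.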